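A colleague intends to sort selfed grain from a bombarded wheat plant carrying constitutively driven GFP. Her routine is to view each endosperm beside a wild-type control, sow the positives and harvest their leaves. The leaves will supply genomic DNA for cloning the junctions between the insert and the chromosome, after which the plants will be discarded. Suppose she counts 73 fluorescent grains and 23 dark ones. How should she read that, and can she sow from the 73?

Her routine suits the job. Glowing wheat endosperm can be followed by a dark seedling, which matters when the plant must express the reporter. She needs only its DNA. Embryo and endosperm normally inherit the same inserts, so positive endosperm identifies a carrier whether or not its leaves glow.

The count fits 3:1 and is consistent with one locus expressing in endosperm. Several insertions could still be present, which a Southern blot would assess. She should sow from the 73 and extract leaf DNA as usual.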